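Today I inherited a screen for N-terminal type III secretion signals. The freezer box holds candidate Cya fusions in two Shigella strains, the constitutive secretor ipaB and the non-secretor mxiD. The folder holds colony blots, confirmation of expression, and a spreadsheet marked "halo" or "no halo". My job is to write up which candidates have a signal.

What does each mark entitle me to say? A halo restricted to ipaB is a positive. "No halo" leaves the question open, because many secreted fusions never show one. Prediction software also misses signals, so I must take all the other candidates into broth, however blank their plates look.

I need pellets and supernatants from both strains in exponential growth, with supernatants concentrated about 25-fold relative to pellets. After probing for Cya, I will check each construct for cAMP receptor protein confined to the pellet and IpaD in the ipaB supernatant.

Then I must resist counting every band. What matters is the share exported, (S/c)/(S/c + P), using unsaturated supernatant (S) and pellet (P) intensities, with c being how many times more culture the supernatant lane represents. Known secreted and non-secreted fusions will be my yardstick, as no threshold is validated.

I will report a clear, ipaB-specific share as positive. An empty lane from an expressed fusion, or a trace from a very abundant one, is negative. Expression failures, control failures and mxiD release stay unresolved. Each call will name its assay.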